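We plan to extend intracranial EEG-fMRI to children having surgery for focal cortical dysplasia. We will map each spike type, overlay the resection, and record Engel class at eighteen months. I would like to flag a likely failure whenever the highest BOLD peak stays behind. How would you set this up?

Split those maps first. In retrospective adult data, a spared peak signals poor outcome when no significant cluster is resected, whereas outcomes are often good when a weaker cluster goes. Your flag could therefore raise many false alarms. Among maps passing a confidence screen, compare only "peak removed" with "nothing removed", and call the rest indeterminate. Findings vary across labs, and children may differ from adults, so tabulate outcomes for both spared-peak groups, counting each child once and noting resection size. Issue no individual flags until that check supports them.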